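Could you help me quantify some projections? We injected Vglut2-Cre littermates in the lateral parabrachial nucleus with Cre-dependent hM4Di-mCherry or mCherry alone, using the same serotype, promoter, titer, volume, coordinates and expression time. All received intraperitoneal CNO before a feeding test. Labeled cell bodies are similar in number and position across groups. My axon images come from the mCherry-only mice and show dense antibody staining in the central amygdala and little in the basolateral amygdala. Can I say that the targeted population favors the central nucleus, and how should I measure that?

Go ahead with an ordinary axon density comparison on the images you have, and report the preference if it holds across mice.

I would hesitate if the map came from hM4Di-mCherry staining. The fusion reveals receptor location and can miss axons whose output still falls when systemic CNO inhibits the cell body. Your images come from unfused mCherry, delivered under matched conditions to a similar population, so receptor trafficking has not shaped the pattern.

1. Choose the same atlas levels through the amygdala in every mouse, covering its front-to-back extent.
2. Outline the central and basolateral nuclei from a counterstain or tissue landmarks, with the axon channel hidden so that it cannot influence the borders.
3. Confirm that staining and acquisition settings were constant and that the bright central field is not saturated.
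4. Set a threshold from unlabeled tissue and apply the same rule throughout. Exclude folds, tears and obvious passing bundles.
5. Divide the mCherry-positive area by the total area of each nucleus. Average across sections to obtain one pair of values for each mouse.
6. Plot those pairs and report the mean difference with a confidence interval, using the mouse as the unit of analysis.
7. Show the injection maps for both groups beside the result, and state in the legend which group supplied the axon images.

If the measurements agree with what you see, you can write, "In matched mCherry-only mice, the targeted parabrachial population innervated the central amygdala more densely than the basolateral amygdala."

That answers your anatomical question without new surgery. In the feeding section, describe the manipulation as inhibition of the targeted parabrachial neurons, since they also have outputs beyond the amygdala.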